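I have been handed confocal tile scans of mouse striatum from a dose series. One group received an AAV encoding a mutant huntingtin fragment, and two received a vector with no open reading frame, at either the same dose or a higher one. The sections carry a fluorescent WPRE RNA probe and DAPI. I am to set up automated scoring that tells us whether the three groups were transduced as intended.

My first thought is to rank mice by mean fluorescence, but that measures what cells do with the RNA as well as how much vector arrived. A coding transcript fills the cell. A transcript without a reading frame tends to stay in dots, perhaps through nuclear retention or quicker breakdown. Even our high-dose null could therefore be dimmer than the huntingtin group, and I cannot count on dying neurons to even things out. I need the software to map where the label reaches.

I will put that prediction in the analysis plan first, so nobody later demands equal brightness, divides outcomes by it, or discards mice below a common cutoff. I will also check that doses were set by droplet digital PCR, as qPCR can disagree by roughly a factor of two.

Next comes detection. If I tune it on bright cell bodies, it may call null-transduced cells empty. I will adjust it on pilot images until lone dots are found while uninjected striatum stays essentially blank.

Then I will draw a boundary around the labeled cells in each serial section and compute coverage as enclosed striatal area divided by total striatal area. Counting bright pixels would bring cell filling straight back in. At high power, I will log dotted or filled patterns against DAPI, keeping brightness comparisons within a construct.

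Widespread faint dots will pass, and blank or off-target labeling will need investigating. The higher null dose ought to cover more ground. I will not suggest more null to match brightness, since that can provoke gliosis. If we need a number for equal delivery, I will request vector DNA measurements from striatum taken before degeneration.

Support for this pattern is slim, and my scoring safeguards are unvalidated, so I will check the pilot images by eye before running everything.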